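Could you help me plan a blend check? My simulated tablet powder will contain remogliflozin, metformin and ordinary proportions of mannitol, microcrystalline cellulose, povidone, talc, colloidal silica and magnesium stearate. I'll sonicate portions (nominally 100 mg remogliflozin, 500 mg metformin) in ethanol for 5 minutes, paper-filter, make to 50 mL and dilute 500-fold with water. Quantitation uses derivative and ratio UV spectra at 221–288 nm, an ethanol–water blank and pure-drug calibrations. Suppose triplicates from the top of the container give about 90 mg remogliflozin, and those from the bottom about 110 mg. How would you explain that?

The most likely explanation is a nonuniform blend, with remogliflozin about 10% low at the top and 10% high at the bottom. Either mixing was incomplete or the powder segregated afterwards, perhaps as fine drug particles sifted between coarser metformin or mannitol crystals.

Provided the triplicates agree closely and are corrected for portion weight, the method has little opportunity to create that pattern. Both locations share the calibration, blank, filter and dilution, so errors in those would move them together.

The blank contains no excipients, so could their absorbance be responsible? Mannitol is essentially transparent here, while cellulose, talc, silica and stearate mostly stay on the filter. Povidone dissolves, but roughly 20–40 mg per portion becomes only 1–2 µg/mL and absorbs weakly above 221 nm. Derivatives also suppress the smooth background from any fines. That is far too little to explain a 20 mg gap. Ethanol may leave some metformin hydrochloride undissolved, making the metformin figures low, but remogliflozin dissolves readily and is measured separately.

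I would sieve the ingredients, premix remogliflozin with diluent by geometric dilution, and blend again, adding the magnesium stearate last. Then sample the top, middle and bottom, both immediately and after normal handling. A gradient present straight away points to inadequate mixing, while one that develops later points to segregation.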